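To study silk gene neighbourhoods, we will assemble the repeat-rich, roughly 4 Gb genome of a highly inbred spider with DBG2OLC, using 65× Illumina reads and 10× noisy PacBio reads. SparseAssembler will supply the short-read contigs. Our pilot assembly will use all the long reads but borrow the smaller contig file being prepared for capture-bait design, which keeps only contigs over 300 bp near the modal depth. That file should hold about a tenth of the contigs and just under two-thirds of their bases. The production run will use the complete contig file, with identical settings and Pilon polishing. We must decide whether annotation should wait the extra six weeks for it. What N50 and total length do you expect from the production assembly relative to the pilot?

Your pilot file drops nine tenths of the contigs but only a little over a third of the bases, so the discarded contigs average roughly one fifteenth the length of those retained. Given the depth filter, they should mostly be tiny fragments, collapsed repeats and error products.

It is tempting to scale the assembly by the missing bases, but DBG2OLC uses contigs as landmarks. It rewrites each long read as a list of matching contigs, overlaps those lists, and builds the sequence from the reads themselves. A repeat missing from the contig file still gets assembled when anchored reads span it. The pilot should therefore recover much more than two-thirds of the production length.

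Could the filter remove valuable landmarks? Heterozygous sequence at half depth would be a concern, but inbreeding largely removes it, and 65× coverage should keep most unique sequence near the mode. Some short unique contigs will be lost, and with only 10× long reads, that will cost some joins. Pilon should barely affect contiguity or length in either run.

Against that modest gain, the complete file adds a great many poor landmarks. Short contigs offer few k-mers for reliable matching to noisy reads, and collapsed repeats connect unrelated loci. With identical settings, I expect more false overlaps and ambiguous branches, which thin long-read coverage will struggle to resolve. Your bait filter may well be doing useful cleanup for the assembler.

My forecast is a production N50 below the pilot's, at around 70% of it, with total length within about 15% of the pilot's. I would start annotation on the polished pilot and not wait six weeks. Check that long reads support the joins around each silk locus, since those repetitive genes are where anchors will be scarcest. I am fairly confident that production will bring no major improvement, moderately confident that N50 will actually fall, and much less sure of the exact ratio.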